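A quick glance at averaged data suggests that one class of short-lived yeast RNAs ends where DNA is sparsely packaged. Yet confirmed members show no clear dip in packaging there. The feature comes mostly from doubtful catalogue entries, which may really be stable RNAs.

Combining can also erase a feature. When neuroscientists map a visual neuron with flickering bars, they record many inputs added together, and lose differences in input shape that models show can explain motion preference. Either way, the pieces must be examined before the whole is interpreted.

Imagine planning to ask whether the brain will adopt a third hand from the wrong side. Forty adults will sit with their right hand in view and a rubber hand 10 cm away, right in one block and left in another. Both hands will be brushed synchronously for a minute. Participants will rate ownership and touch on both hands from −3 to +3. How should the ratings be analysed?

It is tempting to file both ratings under "illusion", as the RNAs were filed under one name. But, like the neuron's inputs, they have different properties. A left hand feels less like one's own, while touch can seem about as doubled as before, although a small decline has not been excluded. Adding them risks erasure, and the false conclusion that the brain adopts either hand equally.

The answer is to test laterality on ownership alone. Include a neutral statement such as "The rubber hand is part of me", subtract each person's left-model rating from their right-model rating, and test those differences against zero. Plot doubled touch alongside as a secondary outcome. To claim that side matters more for ownership, test each person's ownership difference minus their touch difference.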